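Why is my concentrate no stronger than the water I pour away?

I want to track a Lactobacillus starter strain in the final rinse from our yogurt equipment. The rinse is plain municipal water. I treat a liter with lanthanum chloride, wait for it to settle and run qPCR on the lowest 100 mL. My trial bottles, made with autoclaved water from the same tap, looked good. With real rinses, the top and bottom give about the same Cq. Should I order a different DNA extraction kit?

Keep the kit for now. Similar concentrations in both layers suggest that the cells are not being carried down. Lanthanum flocculation can work in autoclaved tap water and fail completely in the same water used fresh. The probable reason is inadequate alkalinity, although this has not been proved. Adding bicarbonate first is the remedy to try, as moving the pH around between 7 and 9 does not help.

1. Stir 1.68 g of sodium bicarbonate into one liter of rinse until it dissolves. This gives 20 mM. Do not cut it to a slight excess over the lanthanum, because doses below 10 mM are untested.
2. Pipette in 2 mL of 100 mM lanthanum chloride, giving 0.2 mM.
3. Mix for 20 minutes, then leave the bottle undisturbed for 60 minutes.
4. Gently siphon off 900 mL and reserve a portion.
5. Mix the remaining 100 mL thoroughly, then extract and assay both fractions.

With C as target concentration and V as phase volume, calculate:

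Efficiency (%) = 100 × C_floc × V_floc / (C_floc × V_floc + C_supernatant × V_supernatant)

Equal concentrations give 10%, which is simply the share of liquid you kept. You would like more than 60%. Seeing flocs does not tell you that you have reached it.

Test this on replicate bottles of real, unautoclaved rinse spiked with your starter, at 0, 10 and 20 mM added bicarbonate. If either fraction fails to amplify, the efficiency is undetermined, so repeat with about 10⁶ to 10⁷ CFU per liter.

The improvement varies by species, and some reach only a fifth to a half, so nobody else's figure will serve for your strain. To convert results into cell numbers, also compare total recovery with a directly extracted spike. If capture remains poor, switch to membrane filtration or centrifugation.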